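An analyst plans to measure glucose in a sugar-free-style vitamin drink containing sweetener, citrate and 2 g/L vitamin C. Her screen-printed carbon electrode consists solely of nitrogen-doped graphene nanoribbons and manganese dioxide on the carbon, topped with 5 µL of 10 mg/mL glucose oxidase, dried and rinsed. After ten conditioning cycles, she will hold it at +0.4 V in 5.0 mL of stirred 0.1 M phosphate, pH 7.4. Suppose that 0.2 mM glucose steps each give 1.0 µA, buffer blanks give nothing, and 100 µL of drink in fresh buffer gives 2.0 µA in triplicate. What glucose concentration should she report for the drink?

Let's start with the tempting arithmetic. The slope is 5 µA per mM, so 2.0 µA means 0.4 mM in the cell. Multiplying by the 51-fold dilution gives about 20 mM, or 3.7 g/L, in the drink. If that turned out to be wrong despite clean blanks and tight triplicates, where would we look?

We would look at the assumption that all the current comes through glucose oxidase. The enzyme is selective, but the electrode responds to anything it can oxidise at +0.4 V, and it has no membrane to exclude other compounds. Ascorbate oxidises readily on graphene-modified carbon at that potential and also reduces manganese dioxide, which the electrode then reoxidises. Neither the standards nor the blanks contain any, and the triplicates all contain the same amount.

Is there enough to matter? Vitamin C at 2 g/L is about 11 mM, giving 0.22 mM in the cell. If it responded only as strongly as glucose, it would supply about 1.1 µA, over half our signal. It needs just 1.8 times the glucose sensitivity to explain everything. That is quite likely, because ascorbate reacts directly, while glucose must first generate peroxide, some of which escapes into the stirred solution. Citrate is a much smaller concern, since after dilution it will barely shift 0.1 M phosphate.

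She therefore should not report a glucose concentration from these data. Much or all of the 2.0 µA is probably vitamin C, and the drink may contain essentially no glucose. She should treat it with ascorbate oxidase, confirm that a matching ascorbate standard then gives no current, and remeasure with a glucose spike to check recovery. An electrode without glucose oxidase would reveal any remaining background, and a hexokinase assay would give an independent value. Standard addition alone would not remove this extra current.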